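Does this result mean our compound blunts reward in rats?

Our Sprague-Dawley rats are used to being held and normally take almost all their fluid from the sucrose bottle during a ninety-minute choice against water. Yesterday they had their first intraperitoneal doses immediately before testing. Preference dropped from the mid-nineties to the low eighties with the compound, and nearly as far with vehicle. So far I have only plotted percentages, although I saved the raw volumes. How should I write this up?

Best answer: Plot water and sucrose separately before claiming anything. In mice, an unfamiliar injection, including plain saline, can increase water consumption with little change in sucrose. That enlarges the denominator of 100 × sucrose / (sucrose + water), and familiarity with being held does not prevent it. The evidence is narrow and comes from male mice, so your vehicle rats must show whether it applies here.

If water climbed in both groups and sucrose held, you have not demonstrated blunted reward. Repeat the experiment as follows.

1. Establish normal ranges from three or four sessions without injections, deducting spillage measured on an empty cage.
2. Inject vehicle just before testing every day through to the retest. Dosing every other day may keep bringing the extra drinking back.
3. Wait until post-injection water intake and preference are back in range. Three days in a row is a reasonable guess at sufficient stability. Sucrose intake cannot make this decision for you.
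4. Retest compound and vehicle side by side, using the closing vehicle days as baseline.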